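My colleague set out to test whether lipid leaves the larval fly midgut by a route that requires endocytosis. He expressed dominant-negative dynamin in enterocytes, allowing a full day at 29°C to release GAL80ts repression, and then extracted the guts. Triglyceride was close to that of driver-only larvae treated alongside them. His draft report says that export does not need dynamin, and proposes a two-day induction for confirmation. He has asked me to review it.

The conclusion does not follow from this time point. A working dynamin block produces extra droplets by 3 hours and heavy loading by 6, followed by a marked decline by 24. His result is therefore compatible with export having failed, and a second day would move him further from the informative period.

Stored lipid changes at the rate of uptake plus synthesis, minus export and consumption. Reading the store as a measure of export assumes that the other terms hold steady. Prolonged dynamin inhibition might reduce uptake as well, though this remains a hypothesis.

I recommend repeating the extraction at about 6 hours, using prewarmed food, staggered transfers and equally shifted controls. He should normalise triglyceride to polar lipid and stain siblings to verify retention. As the peak has not been pinned down, a preliminary Nile red series at 0, 3, 6, 9, 12 and 24 hours would be worthwhile, taking the first time that matches the appearance of lipophorin knockdown. Until then, he should remove the claim that dynamin is dispensable.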